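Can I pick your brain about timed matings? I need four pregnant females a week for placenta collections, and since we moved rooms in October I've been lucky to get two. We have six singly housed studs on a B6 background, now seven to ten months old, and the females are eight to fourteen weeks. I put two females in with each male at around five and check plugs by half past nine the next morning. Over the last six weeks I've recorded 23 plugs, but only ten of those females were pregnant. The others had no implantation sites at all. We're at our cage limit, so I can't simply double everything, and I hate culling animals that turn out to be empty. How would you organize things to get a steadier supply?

I'd start by replacing the weakest studs. Ten pregnancies from 23 plugs is low even for B6, and ageing males can plug without siring. Tally pregnancies by male. If failures cluster, replace those males first with ten to twelve week olds, then rotate out the rest.

If failures are spread evenly, or young males fail too, suspect the room. Log overnight light, ask about vibration and whether neighbours' breeding has dropped, and request a quieter rack. Leave plugged females with familiar companions, away from strange males and their bedding, which can block implantation.

You also need about six plugs a week, and you're getting four. Give females soiled male bedding three days ahead, then pair only those with a swollen, pink, moist vaginal opening. Rest studs two or three nights after a plug, and avoid cleaning their cages just before pairing.

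To stop culling empties, weigh females at plugging and again at E7.5 to E9.5. A gain of about 2 g usually means pregnancy, while under 1 g usually doesn't. Palpate doubtful ones around E12.5, and reuse the empties after two weeks, once pseudopregnancy has passed.

If you're still short after a month, buy timed pregnant females for any wild-type collections.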